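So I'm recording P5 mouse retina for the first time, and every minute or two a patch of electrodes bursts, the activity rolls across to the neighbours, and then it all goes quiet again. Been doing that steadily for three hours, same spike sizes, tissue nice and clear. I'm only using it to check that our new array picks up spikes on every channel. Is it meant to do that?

Yes, those are retinal waves, exactly what a healthy P5 retina should produce. At this age, starburst amacrine cells drive neighbouring ganglion cells to burst together through acetylcholine, and each area then needs a minute or so to recover, which gives you the long silences. Three hours of steady spikes in clear tissue means you have a good prep.

They suit your test well, too, because the waves will eventually visit the whole array. Record for 15 to 20 minutes and plot spike count and noise for each channel. Don't bother with flashes, as rod and cone driven responses don't appear until around P10.

If a channel stays silent while its neighbours burst, shift or rotate the retina and record again. A gap that moves with the tissue is just poor contact or the optic disc, while one that stays put points to the electrode or its connection, so clean the contact pad and check its impedance. If every channel shows spikes, your array has passed.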